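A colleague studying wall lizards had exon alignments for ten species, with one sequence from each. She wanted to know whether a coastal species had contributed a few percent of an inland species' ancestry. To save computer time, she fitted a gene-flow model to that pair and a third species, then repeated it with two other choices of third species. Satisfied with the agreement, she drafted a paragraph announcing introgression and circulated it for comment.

The claim is premature, because triplets can agree while omitting the same influential history. Given single sequences, even decisive bpp support for such slight introgression may depend on the species sampled and the other events fitted. She should run all ten lizards, plus sets of about five containing lineages with major gene flow elsewhere, each with and without that gene flow. Evidence on this problem is scant, so her own comparison must decide. If support holds throughout, the paragraph stands. If it shifts, she should write "unresolved" and favour no single run.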